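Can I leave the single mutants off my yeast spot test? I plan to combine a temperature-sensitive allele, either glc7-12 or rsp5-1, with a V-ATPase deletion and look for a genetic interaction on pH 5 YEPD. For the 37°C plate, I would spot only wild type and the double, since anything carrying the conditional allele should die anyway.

Keep them. Both glc7-12 and rsp5-1 grow at 37°C on pH 5 YEPD, whereas their doubles with vma2Δ barely grow. Your layout would make that real interaction look like ordinary temperature sensitivity.

First spot ten-fold dilutions of your conditional mutant and wild type on buffered and unbuffered YEPD, at 25°C and 37°C, for three days or longer. Mutant growth at 37°C only with buffer means suppression. Then put independent doubles, wild type and both singles together on pH 5 plates at each temperature, and score the doubles against those singles.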